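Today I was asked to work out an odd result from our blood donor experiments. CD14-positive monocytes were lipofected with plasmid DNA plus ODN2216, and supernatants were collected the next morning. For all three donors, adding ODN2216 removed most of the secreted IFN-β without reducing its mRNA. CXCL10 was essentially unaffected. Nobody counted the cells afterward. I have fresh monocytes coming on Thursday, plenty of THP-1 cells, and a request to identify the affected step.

With the message intact, I have to test its translation. CXCL10 tells me little about that, since it can escape a general shutdown in stressed, even dying, cultures.

On Thursday I will include untreated wells and an equal-mass control with thymines in place of the end guanines, and I will measure viability. At six hours I will label for ten minutes with 1 µg/ml puromycin, then compare its immunoblot signal with total protein. This matters because the direct translation evidence comes from THP-1 cells, and I should verify it in donor cells.

That blot cannot distinguish transcripts, so my central experiment will be THP-1 polysome profiling. At eight hours I will add 100 µg/ml cycloheximide, fractionate cytosol on 10–50% sucrose, and look for polysome loss at 254 nm. Four fractions will each get the same foreign RNA spike before extraction and RT-qPCR. Dividing 2^(Ct_spike − Ct_target) by its across-fraction sum gives each message's distribution. Lighter IFNB1 with heavier CXCL10 would indicate escape.

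Even then, I will not know whether shutdown causes cell death or follows it.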